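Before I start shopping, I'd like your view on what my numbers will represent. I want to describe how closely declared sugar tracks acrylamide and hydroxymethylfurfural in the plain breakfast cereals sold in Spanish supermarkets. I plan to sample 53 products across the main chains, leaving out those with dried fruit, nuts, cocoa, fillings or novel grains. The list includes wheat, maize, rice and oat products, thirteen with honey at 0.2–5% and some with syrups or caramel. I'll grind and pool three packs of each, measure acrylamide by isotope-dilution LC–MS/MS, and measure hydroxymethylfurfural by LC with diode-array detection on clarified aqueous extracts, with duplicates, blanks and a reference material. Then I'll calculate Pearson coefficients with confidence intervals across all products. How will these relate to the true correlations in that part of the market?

Let's draw the population first: plain cereals in the main Spanish chains, with each product counting once. We're asking how declared sugar and each contaminant vary together across those products, whatever the cause.

Honey deserves a look, since it brings sugar, HMF and reactive fructose together. At roughly 40 mg/kg HMF, even 5% honey adds only 2 mg/kg, against levels commonly in the tens in cereals. It also adds at most about 4 g of sugar per 100 g, in a category spanning roughly zero to 30 or more. Heating honey, syrups or caramel can contribute much more HMF, and honey products may be sweeter overall. But those products belong to our market, so any correlation they produce is part of the true one. We'd only be biased if thirteen in 53 badly misrepresented their share of the shelves, and nothing suggests that. Grain type and toasting work the same way.

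Next, could measurement error flatten the relationship? It would need to be sizeable compared with the spread between products. Isotope dilution handles acrylamide recovery and matrix effects, clarification and chromatography suit HMF at these levels, and pooling damps pack variation. Errors of roughly 10% against severalfold differences would shrink a coefficient only slightly. Declared sugar is itself our variable, so label inaccuracies don't count against us.

That leaves sampling precision. With 53 products, a 95% interval is roughly ±0.27 around zero, or about 0.27 to 0.68 around a coefficient of 0.5. Concentrations tend to be skewed, so we'll look at the scatterplots for dominant points.

Our coefficients should therefore be reasonable, approximately unbiased estimates of the true product-level correlations in that segment, within about that uncertainty. They won't be weighted by sales or tell us what adding sugar does to a recipe. We can go shopping as planned, with the honey cereals included.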